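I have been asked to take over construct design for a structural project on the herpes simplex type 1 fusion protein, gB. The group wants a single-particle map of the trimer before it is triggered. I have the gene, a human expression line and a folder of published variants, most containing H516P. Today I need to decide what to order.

I should ask which conformations each mutation can tolerate. A central-helix proline opposes the straight helix of postfusion gB, but that helix is also straight in the closed trimer I want. What remains is the kinked, open, primed state. That rules out the H516P variants.

Do I need stabilization at all? Probably not, since gently solubilized full-length gB is closed in about eight particles out of ten. I will order unmutated residues 31–904, preceded by a signal peptide and an affinity tag, which preserves the tethering helix and membrane-proximal region. I will express it in suspension and use DDM/CHS at pH 8 for extraction.

That estimate has a narrow evidence base, so I will measure the fraction myself by 3D subclassification, separating sealed trimers with straight helices from cracked ones with bent tips.

My reserve construct will be proline-free S392C/A527C, which fastens domain II in its closed position and should give a uniform population. I will compare its map with wild type, expecting some distortion around residue 392.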